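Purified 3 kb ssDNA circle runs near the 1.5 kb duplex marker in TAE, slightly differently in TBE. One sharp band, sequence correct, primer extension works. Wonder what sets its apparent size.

Mostly its mass and how tightly it folds, and yours sounds entirely normal. A 3,000-nucleotide strand has the same mass as a 1.5 kb duplex, although such a close match is partly coincidence.

- Single-stranded DNA is flexible and pairs with itself, forming a compact, sequence-dependent shape that sieves differently from a stiff duplex.
- TAE and TBE differ in ionic strength, and borate interacts with DNA and agarose, so the circle and ladder shift by different amounts.
- Agarose percentage, voltage, temperature and stain also move it relative to the markers.

With one sharp band, the right sequence and working extension, go ahead and use it. Keep an aliquot as your marker for future preps, since it's a better reference than a duplex ladder.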